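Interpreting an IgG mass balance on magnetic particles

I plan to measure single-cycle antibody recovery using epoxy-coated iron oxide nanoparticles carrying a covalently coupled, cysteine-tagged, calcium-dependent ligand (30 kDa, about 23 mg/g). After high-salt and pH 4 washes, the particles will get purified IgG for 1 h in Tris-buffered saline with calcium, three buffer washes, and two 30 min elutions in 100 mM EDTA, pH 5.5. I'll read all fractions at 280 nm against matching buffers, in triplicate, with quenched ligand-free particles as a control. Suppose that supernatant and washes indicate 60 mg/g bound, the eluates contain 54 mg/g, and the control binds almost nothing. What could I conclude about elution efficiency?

EDTA strips calcium from the ligand and releases IgG, while the ligand stays anchored by its covalent bond to the epoxy coating. Detached ligand would also absorb at 280 nm, but your high-salt and pH 4 washes should already have removed loosely adsorbed material, and the elution is mild. Even losing a tenth of the ligand would add only 2.3 mg/g of protein, against 54 mg/g recovered.

You could therefore conclude that elution efficiency is about 90% (54/60) for this cycle, with the control showing that binding depends on the ligand. The remaining 6 mg/g is retained IgG, handling loss or measurement error, so report the triplicate spread alongside it.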